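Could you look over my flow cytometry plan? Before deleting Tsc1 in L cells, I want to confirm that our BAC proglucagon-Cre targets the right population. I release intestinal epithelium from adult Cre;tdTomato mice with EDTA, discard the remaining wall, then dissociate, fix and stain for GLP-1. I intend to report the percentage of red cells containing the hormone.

The wall you discard holds this driver's other intestinal targets: hormone-negative mesenchymal cells that appear in villus cores after birth and can apparently cause knockout phenotypes. Your percentage would therefore overstate specificity.

Digest that remainder too, and stain both fractions for GLP-1, vimentin and α-smooth muscle actin. Because recovery differs between fractions, take your final figure from adult sections stained likewise, counting lamina propria as carefully as epithelium. Divide red GLP-1-positive cells by all red cells. If labelled stroma expresses Tsc1, confirm any phenotype with an epithelium-restricted driver.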